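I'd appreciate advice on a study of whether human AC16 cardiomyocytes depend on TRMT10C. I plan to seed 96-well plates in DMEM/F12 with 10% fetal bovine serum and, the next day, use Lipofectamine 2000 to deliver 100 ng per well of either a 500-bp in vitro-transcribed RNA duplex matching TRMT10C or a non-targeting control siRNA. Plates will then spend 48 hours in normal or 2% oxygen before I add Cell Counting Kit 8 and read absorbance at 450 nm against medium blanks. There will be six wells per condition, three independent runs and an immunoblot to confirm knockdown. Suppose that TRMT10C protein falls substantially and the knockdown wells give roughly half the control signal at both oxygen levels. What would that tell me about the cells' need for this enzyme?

Suppose the conclusion that these cells need TRMT10C proved wrong, despite a convincing blot and healthy controls. The cause would have to be something that only the knockdown wells received. Lipofectamine toxicity is a poor candidate, because both groups receive the lipid and the same mass of RNA. The RNAs themselves, however, differ greatly: the control is about 21 base pairs long and the targeting duplex is 500.

Long duplexes work well for silencing in flies and worms, but human somatic cells treat them as evidence of viral infection. Above roughly 30 base pairs they can activate PKR, which halts translation, and a 500-base-pair duplex also engages OAS/RNase L and interferon induction. Any 5′ triphosphates left from transcription add RIG-I stimulation. A synthetic siRNA largely escapes these sensors. The planned dose, roughly 1 µg/mL delivered by lipid, is ample to provoke them, and AC16 cells should be presumed responsive. Growth arrest and apoptosis could readily halve the signal within 48 hours at either oxygen level. The blot would not expose this, since TRMT10C could fall through some real silencing, general translational shutdown or both.

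A smaller concern is that CCK-8 measures reducing activity, which could fall without cell loss when mitochondrial RNA processing is impaired. That would require existing respiratory complexes to run down, probably a slower process than an antiviral response that begins within hours.

The result would therefore say essentially nothing about the need for TRMT10C, and its likeliest explanation is a nonspecific response to long double-stranded RNA. The experiment should use two or three independent TRMT10C siRNAs at roughly 10–20 nM, with a matched control, direct cell counts and ideally rescue by an siRNA-resistant construct. An unrelated 500-base-pair duplex, checked for phospho-PKR or IFIT1 induction, would show how much of the original effect was artefact.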